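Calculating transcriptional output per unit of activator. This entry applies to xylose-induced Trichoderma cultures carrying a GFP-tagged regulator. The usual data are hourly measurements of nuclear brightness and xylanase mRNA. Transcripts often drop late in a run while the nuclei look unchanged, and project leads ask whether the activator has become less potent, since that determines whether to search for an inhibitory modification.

The usual calculation divides mRNA by brightness, but GFP can outlive the activator and apparently remain nuclear, so protein loss can resemble lost potency.

1. Freeze biomass at every imaging time, so that measurements match.
2. Extract cold with protease inhibitors to limit further breakdown.
3. Run an equally loaded anti-GFP Western blot to separate full-length fusion from free GFP (27 kDa).
4. If the full-length share of GFP-specific signal falls, divide mRNA by the loading-normalized full-length band instead, because fragments inflate brightness. Blot nuclear fractions for output per nuclear activator.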